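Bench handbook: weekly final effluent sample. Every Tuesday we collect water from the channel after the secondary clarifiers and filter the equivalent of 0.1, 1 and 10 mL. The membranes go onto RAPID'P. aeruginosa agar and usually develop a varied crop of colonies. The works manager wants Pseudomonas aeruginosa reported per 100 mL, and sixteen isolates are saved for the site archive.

1. Hold the plates at 41.5 °C for 21 ± 3 hours, then select a membrane with 10–80 colonies so that they can be picked separately.
2. Mark all brown, green, blue and mixed-shade colonies. Never omit brown, because most genuine colonies have that tint, while those showing only blue or green are mainly other species.
3. Transfer each marked colony directly to fresh RAPID'P. aeruginosa agar, using up to eight sectors per plate, and repeat the incubation. Growth on a filter does not establish that an organism tolerates the medium underneath.
4. Score sectors that regrow in a target colour as positive. Losing around a quarter is normal and costs almost no P. aeruginosa.
5. Multiply positives by 100 and divide by the millilitres of effluent filtered to obtain the reported count.
6. Allow 24 original picks for sixteen archive isolates, since about two thirds prove genuine. Identify them by MALDI-TOF, because a few other organisms also regrow.
7. Verify these expectations locally, as they rest on little evidence. Identify every colony from several membranes, keeping non-selective subcultures so that failed streaks can be named too.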